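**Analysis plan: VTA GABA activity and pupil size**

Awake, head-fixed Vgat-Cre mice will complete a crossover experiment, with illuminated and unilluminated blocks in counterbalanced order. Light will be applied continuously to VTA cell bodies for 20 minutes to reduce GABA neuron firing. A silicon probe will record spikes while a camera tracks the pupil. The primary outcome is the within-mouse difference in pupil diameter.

**Manipulation.** We will use eNpHR3.0 at approximately 10 mW because its suppression can span thirty minutes. Despite large photocurrents and clear pulse responses, eArch3.0 can lose effectiveness here within one minute, favoring a false negative.

**Verification.** Because reports are few and conflicting, persistence must be confirmed locally. The analyst will compute 100 × illuminated/unilluminated firing in matched behavioral states, using five-second bins through minute one and one-minute bins thereafter. Each bin will undergo a Bonferroni-corrected one-sample test against 100%. A null pupil result will be interpreted only if early suppression persists at similar depth.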